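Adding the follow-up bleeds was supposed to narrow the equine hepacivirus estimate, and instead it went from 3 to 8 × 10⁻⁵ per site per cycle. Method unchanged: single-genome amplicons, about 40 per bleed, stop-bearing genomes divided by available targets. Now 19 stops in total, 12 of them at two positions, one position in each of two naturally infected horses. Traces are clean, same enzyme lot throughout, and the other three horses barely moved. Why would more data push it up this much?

Most likely you're counting descendants of two mutations as twelve independent events. The method assumes every stop is lethal and newly made, so stops should scatter across targets, and with about 40 genomes per bleed they should almost never match by chance. But a stop-bearing lineage can persist, probably because intact genomes in the same cells complement it, and each new bleed then counts it again. If each cluster shares one base change, counting it once takes 19 down to 9, and the estimate to about 3.8 × 10⁻⁵, close to where you started.

The quickest check is to build a tree for each of those two horses, with the stop position masked and the sequences labelled by bleed. If the stop genomes group together, share other changes or recur across bleeds, inheritance is the best explanation. Check the whole codon and reading frame against that horse's own consensus too, since a neighbouring change or misalignment can produce a miscalled stop.

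Next most likely is carryover of an earlier amplicon, which also gives clean traces. Suspect it if the genomes are identical throughout and come from one PCR batch or neighbouring wells. Repeat sampling of one template could do something similar if anything was preamplified before dilution. Fresh extraction and cDNA from an untouched aliquot, with plenty of negative wells, tests both.

A hotspot, in the virus or your reverse transcriptase, is less likely because it should show up in other horses with the same local sequence. It becomes plausible if the stops sit on unrelated backgrounds. In that case, repeat with a different reverse transcriptase, or run a transcript of known sequence to see whether the assay makes them. Before merging repeats, also check for host editing, such as excess G to A changes at tryptophan codons in APOBEC3 contexts, and analyse any such sites separately.

I'd pool all bleeds within each horse and count each position and substitution once, keeping every genome in the denominator. Report that estimate, and show the repeats and raw count alongside. If ancestry stays unclear, also give it with both positions removed from stops and targets. Nine events give an exact Poisson 95% interval of roughly 1.7 to 7 × 10⁻⁵, so narrowing it will take more independent stops.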